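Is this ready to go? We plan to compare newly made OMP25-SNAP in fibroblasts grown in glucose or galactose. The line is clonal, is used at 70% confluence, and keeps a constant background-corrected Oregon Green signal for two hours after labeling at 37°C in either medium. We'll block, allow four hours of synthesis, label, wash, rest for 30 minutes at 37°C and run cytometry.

Whenever accumulated label represents input, I ask what escapes before the reading, because unequal losses can create or conceal a difference. In fly cells, for instance, a drug that slows both uptake and release of fluorescent dextran can appear to do nothing.

Your reporter has that weakness in activated CD8+ T cells, where autophagy dims a subset during the warm rest and mimics low synthesis. But the rest can bias a comparison only if specific signal falls during it. Yours stays level in both media for four times as long as you need.

So yes, run it as written. Keep the 30-minute warm rest to release free dye, and compare background-corrected medians as usual.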